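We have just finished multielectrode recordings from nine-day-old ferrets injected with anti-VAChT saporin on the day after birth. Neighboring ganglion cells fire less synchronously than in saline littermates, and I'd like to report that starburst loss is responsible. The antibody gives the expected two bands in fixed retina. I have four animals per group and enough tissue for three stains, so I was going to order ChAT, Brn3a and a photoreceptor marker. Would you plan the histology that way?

Replace the photoreceptor marker with calretinin. Your panel could look reassuring even if nearly all horizontal cells were gone. Those two bands tell you where the antibody binds after fixation, but developing cells of other classes may still take up the conjugate and die. The evidence comes from a narrow set of conditions, so let your own tissue decide.

Section the day-nine retinas vertically and compare equivalent eccentricities. Run ChAT, calretinin and Brn3a, with DAPI for thickness. Keep the calretinin cells at the outer edge of the inner nuclear layer in their own tally, since these are the horizontal cells and the marker also labels some ganglion cells.

Average cells per millimeter within each animal, work out 1 − (treated density / control density) for every class, and set each beside the starburst loss. With four animals, a real reduction may be nonsignificant. Reserve a few sections to verify horizontal cell loss with calbindin.

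Should another class be substantially depleted, write that the treatment reduced synchrony. Assigning that effect to starburst cells would require a separate, more selective manipulation.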